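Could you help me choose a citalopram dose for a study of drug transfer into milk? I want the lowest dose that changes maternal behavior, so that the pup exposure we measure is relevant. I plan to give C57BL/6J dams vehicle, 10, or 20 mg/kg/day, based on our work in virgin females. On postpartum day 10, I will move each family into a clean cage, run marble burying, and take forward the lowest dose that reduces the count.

Take the pups out for the behavioral test, or it cannot choose your dose. With the family together, even vehicle dams will bury only about one of 20 marbles, clean cage or not. Every dose would look inactive, and you might escalate and overstate the relevant pup exposure.

1. Equalize litters to six. Keep the pups warm in another room while each dam acclimates for 30 minutes on 5 cm of sawdust. Add 20 marbles and count those at least two-thirds covered after 20 minutes.
2. Pilot untreated dams with and without pups, since the evidence here is slim. Pick a target decrease within that gap, and use about 16 × (SD / decrease)² dams per group.
3. Add 5 mg/kg/day and a lower dose, given intraperitoneally for five days and ending 30 minutes before testing. Repeated dosing at 5 mg/kg/day can bring separated dams near the floor without affecting virgins, so your range may start too high.
4. Confirm that vehicle dams bury well above the floor. Then take forward the lowest dose that reduces burying without impairing activity or rotarod performance, keeping the same repeated schedule for milk sampling.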